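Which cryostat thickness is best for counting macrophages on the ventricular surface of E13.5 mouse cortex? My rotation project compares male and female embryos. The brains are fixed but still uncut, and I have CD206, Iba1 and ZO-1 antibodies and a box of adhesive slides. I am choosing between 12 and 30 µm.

Choose neither. Even on slides, cryosections lose these cells or leave them stranded in the lumen, because no surrounding tissue anchors them. Mount the unopened brain in agarose and make vibratome slices of about 500 µm. Above all, cover each fresh slice with more agarose before washing or staining. Set it beneath a coverslip, remove that, and apply your antibodies through the gel. Count per surface area by confocal, away from the cuts. Validation is sparse, especially with Iba1, so inspect for bald patches and clumps.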